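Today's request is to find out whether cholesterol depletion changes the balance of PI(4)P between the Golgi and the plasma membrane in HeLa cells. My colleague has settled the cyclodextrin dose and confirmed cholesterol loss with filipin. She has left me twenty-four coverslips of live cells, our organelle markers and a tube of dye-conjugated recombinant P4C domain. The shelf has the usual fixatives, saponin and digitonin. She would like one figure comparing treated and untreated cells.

A balance is best measured within a cell, so what I need to settle is whether one coverslip can show both pools. With this reagent it can. The habit of using digitonin for Golgi PI(4)P and saponin for surface PI(4)P belongs to antibody staining. Copying it would leave me dividing averages from different cells for no reason. Every coverslip gets saponin, and because endosomes will light up too, I need markers for three compartments.

Fixation comes first. I prewarm PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde to 37°C, add it, and allow 20 minutes on the bench. I rinse twice and give the cells 20 minutes in PBS with 50 mM ammonium chloride. Then they go onto ice for a wash in chilled buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2).

Blocking, permeabilization and labelling share one incubation of 45–60 minutes on ice, using 500 nM SNAP-P4C, 0.5% saponin and 5% BSA in that buffer. Three cold washes follow, then 2% paraformaldehyde for 10 minutes on ice and another 10 at room temperature. I finish by quenching, rinsing and mounting. I will not improvise, since nobody has established why this works differently from antibody staining.

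My figure will show one point per cell, calculated from marker-defined masks as (Golgi mean − background)/(plasma membrane mean − background). I cannot call it a ratio of lipid amounts, because the probe sees only unoccupied lipid and may not detect both pools equally.

Support for simultaneous labelling is largely qualitative, so spare coverslips get separate inhibitors at 100 nM for 30 minutes. GSK-A1 should raise my index, PI4KIIIβ-IN-10 should lower it, and PI-273 should dim endosomes and some Golgi signal. Saponin acts through cholesterol, so I will also compare faint GFP-P4C cells live and after staining in both treatment groups.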